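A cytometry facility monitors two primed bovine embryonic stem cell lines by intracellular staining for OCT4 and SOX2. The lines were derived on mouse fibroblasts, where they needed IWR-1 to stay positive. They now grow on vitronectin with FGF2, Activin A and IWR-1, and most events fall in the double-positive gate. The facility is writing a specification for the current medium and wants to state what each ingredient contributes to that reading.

Start with what moves a cell out of the gate. Primed bovine cells lose OCT4 and SOX2 when WNT signaling stays too high. As a rough accounting:

WNT drive = the cells' own WNT + input from their surroundings + added activator.

IWR-1 dampens the response to this drive, so it should matter only when the total exceeds what the cells tolerate. Marker loss after withdrawal on feeders suggests an excess, but cannot identify which term caused it. If feeders supplied most of it, removing them removes the need. Cultures that always contain IWR-1 look positive either way.

The requirement must therefore be measured again by withdrawal. An uneventful withdrawal could also mean that the cells have stopped responding to WNT, so an activator is needed too. The design follows:

1. Grow both lines on vitronectin in N2B27 with 1% low-fatty-acid bovine serum albumin and 20 ng/mL each of FGF2 and Activin A.
2. Divide each among 2.5 µM IWR-1, neither compound, 3 µM CHIR99021, and both compounds. Include withdrawal on feeders as a positive control for marker loss.
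3. Carry them for four to five passages, splitting 1:5 to 1:10 every three to four days with 10 µM Y-27632 at seeding.
4. Compare cell counts and double-positive fractions, gating out mouse cells.

On vitronectin, expect loss only with CHIR99021 alone. Persistence with neither compound implies low basal drive, loss with the activator establishes sensitivity, and rescue shows that IWR-1 works.

Laboratories have had mixed results, so base the specification on your own run. If markers fall with neither compound, retain IWR-1 and look for leftover feeders or endogenous WNT. Evidence for omission is short term, so confirm stability beyond 30 passages, karyotype and differentiation before making it permanent. The feeder contribution is itself inferred. Test it using feeder-conditioned medium with and without IWR-1, holding Activin A constant.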